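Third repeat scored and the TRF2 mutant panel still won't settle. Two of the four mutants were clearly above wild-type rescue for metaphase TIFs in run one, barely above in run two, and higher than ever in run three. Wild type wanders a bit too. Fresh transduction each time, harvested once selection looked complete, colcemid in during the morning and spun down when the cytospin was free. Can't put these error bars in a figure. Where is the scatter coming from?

My best bet is time in colcemid, since it depends on when the cytospin comes free. Mitotic arrest itself deprotects telomeres, normally after about four hours, but some TRF2 basic-domain mutants appear to start within two. That would explain wild type drifting a little while two mutants swing together. Check the booking sheet or your notes: run two should be the shortest arrest and run three the longest.

Next is TRF2 level, which varies with each transduction and harvest day, as does depletion of the endogenous protein. Blot any leftover material. In future, use aliquots of one virus batch and harvest on a fixed day. To exclude scoring drift, recount ten spreads per run blind.

To settle it, split one transduction of wild type and a variable mutant into 1, 3 and 6 h colcemid, finishing together. If that reproduces your range, repeat the panel three times at exactly 2 h. Book the cytospin first, stagger the additions and fix straight after spinning. If the time course is flat, move to stable pools matched for expression.

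Plot each run's mean alongside its own wild type, and keep the old runs separate from the timed ones. Hold on to the time course too, because those two mutants may have a specific defect in protecting telomeres during arrest. To check, score untreated interphase nuclei for every allele, with depletion alone as a positive control. Normal interphase counts with raised 2 h counts point to accelerated mitotic deprotection.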